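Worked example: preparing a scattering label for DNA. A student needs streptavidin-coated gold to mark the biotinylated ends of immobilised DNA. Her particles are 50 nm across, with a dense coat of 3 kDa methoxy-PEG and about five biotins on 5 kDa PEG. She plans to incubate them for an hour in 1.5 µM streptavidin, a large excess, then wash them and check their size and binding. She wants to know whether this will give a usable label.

Her plan is sound. Excess streptavidin can fail to load particles when a few biotins sit in a dense brush as long as their own tethers. The surrounding chains then shield them, and association can slow to roughly 10²–10³ M⁻¹s⁻¹. Here, however, the tethers are 5 kDa and the background is 3 kDa. The biotins protrude, and an hour with micromolar protein should bring the accessible sites close to saturation. She can follow the ordinary procedure.

1. Prepare enough streptavidin to give 1.5 µM after mixing. Use a buffer without free biotin, which would occupy the protein's binding pockets.
2. Add the gold slowly while stirring the protein. Each particle then meets plenty of free streptavidin, so bridges between particles seldom form.
3. Leave the mixture for one hour.
4. Pellet the particles gently, discard the supernatant and resuspend them in fresh buffer. Repeat several times, because leftover streptavidin would compete for the DNA ends.
5. Measure the particle concentration by absorbance, and inspect the size distribution for aggregates.
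6. Apply a diluted sample to a biotinylated surface and to a blocked control. Ready attachment to the first, with little on the second, confirms specific binding.
7. Add the label to the DNA, and rinse away unbound particles.

The two checks answer different questions. Sizing shows whether the particles remain separate, while the binding check shows whether they carry working protein. If both are satisfactory, she has no reason to redesign the coating or investigate the loading kinetics.

In her records, five proteins per particle should appear as a nominal upper limit on the mean, since the number of biotins varies among particles and she has not counted bound protein. Marking DNA ends does not require a more exact figure.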